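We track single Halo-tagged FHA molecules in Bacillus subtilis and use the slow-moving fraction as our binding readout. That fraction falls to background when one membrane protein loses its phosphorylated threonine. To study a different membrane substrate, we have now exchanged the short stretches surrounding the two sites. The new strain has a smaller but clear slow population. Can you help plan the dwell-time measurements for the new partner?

Start by establishing whose partner those slow molecules are. Tracking shows that a sensor has stopped without identifying what stopped it, and weakened binding to the original protein would look just like this.

In the exchanged strain, substitute alanine at each site in turn and remeasure the slow fraction. Confirm that both chimeras carry phosphate and that cells look normal.

If the original protein is responsible, it may retain a docking surface outside the exchanged stretch. Predict the sensor's complex with each whole phosphoprotein, and use interfaces and aligned errors to select a contact specific to the original. Track a substrate mutant, a sensor mutant, and the pair. Check phosphorylation and expression, and label the sensor fully in a separate sample to reveal aggregates, which also move slowly.

In parallel, track domains with other motif preferences. Shared dependence on the original protein would suggest that it provides most accessible sites.

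There is no proven recipe for redirecting these sensors. Assign dwell times to the new substrate only when the slow population requires its threonine and the kinase.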